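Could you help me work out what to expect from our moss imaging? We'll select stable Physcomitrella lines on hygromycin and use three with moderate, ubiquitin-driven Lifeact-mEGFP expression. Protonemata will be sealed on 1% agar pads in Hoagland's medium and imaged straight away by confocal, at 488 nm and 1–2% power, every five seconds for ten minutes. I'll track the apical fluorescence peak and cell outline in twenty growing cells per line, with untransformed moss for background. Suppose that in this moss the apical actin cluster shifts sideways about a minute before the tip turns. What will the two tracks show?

My first thought is whether Lifeact could stabilise the filaments it binds and make the cluster sluggish. High expression can disturb actin and slow tip growth, but Lifeact binds weakly and exchanges far faster than a minute. To erase or reverse this lead, it would have to alter actin turnover substantially, which should also show up as slow or misshapen tips. With three moderately expressing lines and growing cells, I think that is unlikely.

Next I wonder whether the movies can capture the event. A minute is twelve frames, so the timing is well sampled. Growth is the tighter limit: at roughly 5 to 20 micrometres an hour, depending on cell type, a tip advances only about 1 to 3 micrometres in ten minutes. I would therefore expect a turn to look like a small shift in the direction of apical expansion, clearest in the faster caulonemal cells. Some cells won't turn during the recording, which reduces the number of usable events without changing their order.

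So, in cells that turn, I expect the fluorescence peak to move off the existing growth axis first, while the outline continues straight. About twelve frames later, the outline should begin advancing towards that same side. Plots of sideways peak displacement and growth direction should show similar changes offset by about 60 seconds, with their cross-correlation peaking where actin leads by that amount. In cells growing straight, the peak should simply jitter around the axis without a sustained shift.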